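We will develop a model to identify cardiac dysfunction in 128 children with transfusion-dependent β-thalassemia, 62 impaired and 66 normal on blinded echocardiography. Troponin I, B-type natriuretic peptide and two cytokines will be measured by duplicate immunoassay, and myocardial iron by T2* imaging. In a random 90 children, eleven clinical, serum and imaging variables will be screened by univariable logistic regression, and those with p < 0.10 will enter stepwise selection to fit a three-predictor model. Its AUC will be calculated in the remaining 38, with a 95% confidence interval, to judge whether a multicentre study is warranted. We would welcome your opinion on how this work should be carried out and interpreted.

This is a reasonable pilot design, and the AUC in the 38 reserved children can be read as an estimate of discrimination in similar patients.

Screening eleven variables and then selecting stepwise in 90 children, about 44 of them impaired, could capture chance associations and flatter the model. That optimism would reach the reported AUC only if the same children helped to build and score it. Here screening, selection and fitting are all confined to the 90, so any chance patterns will earn no systematic credit in the other 38. Overfitting may give a weaker model, but the test will assess it fairly.

The work should proceed as planned, with the three predictors and their coefficients fixed before the test set is scored once. With roughly 18 impaired and 20 normal children, an AUC of 0.80 would have a 95% interval of roughly 0.65 to 0.95. A result of that kind, clearly above 0.5, would support a multicentre study, which could then establish performance more precisely.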